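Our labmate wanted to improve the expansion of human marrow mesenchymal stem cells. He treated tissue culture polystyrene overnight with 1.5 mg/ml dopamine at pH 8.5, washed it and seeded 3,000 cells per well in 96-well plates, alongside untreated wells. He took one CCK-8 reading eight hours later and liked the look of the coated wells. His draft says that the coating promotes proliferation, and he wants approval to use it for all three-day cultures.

The draft's claim does not follow, because an eight-hour reading mostly reflects attachment. On plastic that already supports growth, this much polydopamine can hold more cells initially yet slow their division through contact. The likely outcome is a lead lasting about 12 hours and a deficit across 24–72 hours. Serum in the medium should not be counted on to prevent it.

Above all, he needs to extend the experiment to 24, 48 and 72 hours. At each point he should calculate (coated signal − coated blank) / (control signal − control blank) and look for the ratio to pass below one. He should also estimate cell number from DNA in parallel wells and divide the corrected signal by it. An unchanged value per cell would mean that fewer, normally active cells have accumulated. EdU incorporation can then confirm slower division.

This pattern has not appeared in every laboratory, so his own time course should decide. Approval should wait until then, since the untreated plates may well yield more cells.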